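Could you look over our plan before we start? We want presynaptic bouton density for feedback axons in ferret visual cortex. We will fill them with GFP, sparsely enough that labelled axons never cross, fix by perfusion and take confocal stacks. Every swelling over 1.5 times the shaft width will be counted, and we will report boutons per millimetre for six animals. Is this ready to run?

Most reviewers would worry about tracing onto the wrong axon, but your well-separated labelling takes care of that. My concern is that a geometric rule decides what each object is. Such rules admit anything with the right profile, however it arose. Plant virologists meet this with geminiviruses, whose particles are two fused shells: unfused shells, probably held together by DNA, look similar and inflate estimates of correct assembly.

Your equivalent would be a swelling that holds only mitochondria or is hollow. Those would overstate the projection's connectivity, while synapses between swellings would be missed and understate it. Both happen in mice, though laboratories get differing results, so for ferrets this is something to check.

Don't equate varicosities with boutons, import a mouse correction or presume that the errors cancel. Take some imaged axons through volume electron microscopy, scoring both swellings and shafts. Multiply raw density by the fraction of swellings that are synaptic, then divide by the fraction of presynaptic sites your rule catches. If that is out of reach, report "varicosities per millimetre", with a sensitivity range using stated values for both fractions.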